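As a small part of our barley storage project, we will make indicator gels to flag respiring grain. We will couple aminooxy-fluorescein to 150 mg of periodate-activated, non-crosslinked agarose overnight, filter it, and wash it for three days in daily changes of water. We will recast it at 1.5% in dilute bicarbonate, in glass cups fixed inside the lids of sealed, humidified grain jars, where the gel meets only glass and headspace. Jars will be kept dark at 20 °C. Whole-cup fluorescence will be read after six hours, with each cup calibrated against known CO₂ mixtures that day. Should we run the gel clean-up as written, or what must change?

The clean-up has to leave a gel whose fluorescence responds to CO₂ in the same way during calibration and over grain. Filtration and three daily water changes should remove most salts and unreacted dye from 150 mg of agarose, although some adsorbed or trapped fluorescein may remain and be released on melting.

Such free dye would matter if the gel touched a liquid into which it could escape. Here it touches only glass and gas, and fluorescein is not volatile. Bound and free molecules both respond to pH, and both stay within the whole-cup reading. Any small difference in their brightness or pKa is included in that cup's calibration. The same reasoning covers oxime hydrolysis, which should in any case be slight over six hours near neutral pH at 20 °C.

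Agarose offers few sites for periodate, so labelling may be light, but fluorescence needs little dye, and limited oxidation favours normal gelling. Traces of iodate or acid could shift the starting signal or consume some bicarbonate. After washing, those effects should be small, and because the reference is known gas rather than another gel, a weakened response would be visible in the calibration itself.

The remaining differences between calibration and use are the hours in the jar and the presence of grain. Humidification limits drying that would concentrate the bicarbonate, darkness prevents bleaching, and same-day calibration leaves little time for ageing. Acidic or basic volatiles should be minor beside respiratory CO₂ over this period, and further washing would not alter their effect. Six hours is also sufficient for CO₂ to diffuse through a few millimetres of gel.

Run the clean-up as written. Confidence is high that it is adequate for these cups, since residual free dye stays in the measured volume and is accounted for by the planned calibration.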